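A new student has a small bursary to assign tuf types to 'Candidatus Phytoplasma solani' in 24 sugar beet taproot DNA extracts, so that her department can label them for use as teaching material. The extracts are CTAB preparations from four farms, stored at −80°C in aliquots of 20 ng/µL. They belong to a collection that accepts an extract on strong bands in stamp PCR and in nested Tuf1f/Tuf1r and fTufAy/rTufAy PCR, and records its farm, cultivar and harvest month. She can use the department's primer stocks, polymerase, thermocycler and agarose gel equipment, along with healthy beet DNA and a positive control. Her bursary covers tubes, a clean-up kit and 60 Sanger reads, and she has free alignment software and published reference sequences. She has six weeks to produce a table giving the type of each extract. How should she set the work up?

Tuf types are distinguished by a few nucleotide positions, so each extract must yield the right fragment and a clean read across those sites. The usual difficulty with beet taproot is amplification, because phytoplasma titre can be low and CTAB preparations can carry inhibitors. Here, however, every extract entered the collection by giving a strong band in the very nested PCR she would use. Aliquots kept at −80°C are unlikely to have deteriorated much, so a pilot or further purification would probably gain nothing.

The method of reading the product matters more. A restriction digest could lump together variants that share a pattern, but sequencing reads the differences directly and would also reveal a type missing from her references. The inner product is roughly 950 bases long, which forward and reverse reads should cover between them. Sequencing all 24 extracts both ways takes 48 reads and leaves 12 spare.

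Carry-over is a risk in any nested PCR, and it could make different extracts look identical, although healthy beet DNA and the customary water blank taken through both rounds should expose general contamination. A substantial mixed infection should appear as double peaks at diagnostic sites in both directions. Selecting for strong bands might distort a survey of type frequencies across farms, but her table only labels these particular tubes, and it would serve that purpose even if all 24 proved the same.

The routine approach should therefore go ahead. She should run Tuf1f/Tuf1r followed by fTufAy/rTufAy with the usual controls, check the products on a gel, clean them up and sequence them with both inner primers. Each consensus can then be aligned to the references and assigned a type from its diagnostic positions. Three to four weeks should be enough, leaving time and reads to repeat any poor traces.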